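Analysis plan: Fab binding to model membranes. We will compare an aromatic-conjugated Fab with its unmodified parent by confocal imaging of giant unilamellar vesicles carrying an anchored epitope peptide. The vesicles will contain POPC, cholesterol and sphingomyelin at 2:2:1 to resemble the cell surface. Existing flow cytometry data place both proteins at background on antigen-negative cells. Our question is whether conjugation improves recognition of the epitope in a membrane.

First, titrate DSPE-PEG2000 from 0 to 5 mol% in peptide-free vesicles at the working Fab concentration. Adopt the lowest level at which the conjugate's membrane-to-background intensity ratio falls to the parent's background, probably about 3 mol%. Compare epitope binding only at that level.

Bare cholesterol-rich membranes can capture aromatic conjugates without any epitope, inflating the apparent improvement. Clean cell staining cannot exclude this, because cells are probably shielded by their glycocalyx, for which PEG substitutes. The evidence covers only one Fab, so confirm that an alanine-mutant epitope gives no signal.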